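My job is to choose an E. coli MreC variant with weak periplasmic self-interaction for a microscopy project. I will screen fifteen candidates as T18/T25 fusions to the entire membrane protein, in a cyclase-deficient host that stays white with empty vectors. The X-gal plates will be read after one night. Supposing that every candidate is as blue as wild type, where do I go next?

Background colour would be the usual suspect, but the white empty-vector controls exclude it.

What bothers me is relying on a nearly yes-or-no response under generous conditions. Anything above its threshold looks the same. Honeybees respond to well and poorly learnt odours alike when these are concentrated, probably because even a weak memory then suffices.

My generous condition is the membrane, which may pack the fusions together or supply partners that connect them. Whatever the reason, full-length MreC can stay positive when its self-interaction is impaired, so I might throw away the very variant we need.

I would reclone the same fifteen as residues 33–367, dropping the anchor and adding no export signal, to keep them in the cytoplasm. Both N-terminal fusions get the mutation. With a strongly blue wild-type domain alongside, I'd pick pale candidates that remain intact on an immunoblot, then check them by crosslinking the full-length protein in cells before handing one over.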